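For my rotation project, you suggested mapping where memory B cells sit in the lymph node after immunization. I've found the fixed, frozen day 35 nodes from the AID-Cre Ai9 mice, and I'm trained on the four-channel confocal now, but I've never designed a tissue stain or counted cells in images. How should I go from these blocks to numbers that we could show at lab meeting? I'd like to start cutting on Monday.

Start with one pilot node on Monday, and take it all the way to counts before cutting the rest. The main challenge is that tdTomato marks germinal center cells and plasma cells as well as memory cells, so your stain must separate them. It can also mark naive cells that expressed a little Cre during development, so include IgD on the same section.

I'd use B220-BV421, GL7 and CD138 together in Alexa 488, native tdTomato and IgD-Alexa 647, calling tdTomato+ B220+ IgD- GL7- CD138- cells outside germinal centers candidate memory cells. This misses IgD+ memory, so tally labeled IgD+ cells separately as unassigned. On adjacent sections, use DAPI, IgD and CD169 to show the follicles and subcapsular sinus. Include single-color controls, a reporter-negative node and, if available, an unimmunized reporter node. Developmental labeling varies between lines and labs, so check a spare age-matched reporter spleen by flow. Similar labeled percentages in transitional and mature B cells would suggest that most labeled mature cells are naive.

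Cut 10 to 12 µm sections at about -20°C onto charged slides and air-dry for 30 to 60 minutes in the dark. Block for an hour in PBS with 5% rat serum, Fc block and 0.1% Triton. Stain overnight at 4°C, trying 1:100 and 1:200, then wash three times and mount in DAPI-free antifade. Avoid methanol and heat retrieval, which destroy tdTomato fluorescence. If CD138 stains poorly, bright intracellular kappa is a useful substitute, but use an adjacent section, since it also stains B cells.

Tile whole sections at 20x with fixed settings, checking ambiguous cells at 40x, especially where IgD+ neighbors touch them. Aim for three sections per node, at least 100 µm apart, from three to five mice. In QuPath, hide tdTomato while you outline the subcapsular zone, follicles, germinal centers, interfollicular areas, T zone and medulla, so the cells don't influence your boundaries. Then mark candidate memory cells with the points tool. Manual counting is manageable for sparse cells, but if there are too many, detect them on tdTomato, classify them by the other markers and check several fields by hand.

For lab meeting, show one annotated node, the percentage of candidate memory cells in each region, and cells per square millimeter, which corrects for region size. Plot one point per mouse, since its sections aren't independent replicates.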